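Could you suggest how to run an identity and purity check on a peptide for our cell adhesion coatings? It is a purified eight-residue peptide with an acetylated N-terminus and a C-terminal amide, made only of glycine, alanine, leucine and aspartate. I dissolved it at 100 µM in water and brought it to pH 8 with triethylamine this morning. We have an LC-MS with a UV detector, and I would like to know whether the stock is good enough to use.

Run your standard LC-MS check on the stock as it is, and compare the result with the calculated mass of the acetylated, amidated peptide.

Triethylamine does call for extra care when a peptide has a free amine. The reagent can contain acetaldehyde even when newly bought, and this forms a Schiff base 26.016 Da heavier, chiefly at the N-terminus and possibly at lysine. For those peptides, I would pretreat the base with n-propylamine. Your N-terminus is acetylated, however, and none of your residues has a side-chain amine. There is no site for that reaction, so you need neither pretreatment nor an added search modification.

Inject a solvent blank and then the peptide on a reversed-phase gradient. Negative-ion mode should suit the aspartate content. Confirm that the main peak has the expected mass, allowing for charge and ordinary salt adducts. Integrate the trace at 214 nm, leaving out the solvent front and blank peaks, and divide the main peak area by the total. Use the stock if that purity meets your coating specification.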